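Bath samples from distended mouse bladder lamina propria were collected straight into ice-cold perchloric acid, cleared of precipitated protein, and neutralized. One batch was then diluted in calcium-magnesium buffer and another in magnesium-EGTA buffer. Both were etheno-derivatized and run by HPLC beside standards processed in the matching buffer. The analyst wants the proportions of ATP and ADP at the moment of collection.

A peak represents what was collected plus any later conversion. When active lamina propria enzymes meet EGTA and magnesium, ATP hydrolysis can quicken while ADP hydrolysis stops, so each step needs separate testing, especially as laboratories' findings vary.

Here, acid removed the enzymes before the buffers differed. The enzymatic conversion term is therefore zero, and ordinary calibration applies. Divide each peak area by its matched standard's response per mole, then calculate 100 × amount / total purines. Check the standards for chemical breakdown as usual, and compare the batches directly.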